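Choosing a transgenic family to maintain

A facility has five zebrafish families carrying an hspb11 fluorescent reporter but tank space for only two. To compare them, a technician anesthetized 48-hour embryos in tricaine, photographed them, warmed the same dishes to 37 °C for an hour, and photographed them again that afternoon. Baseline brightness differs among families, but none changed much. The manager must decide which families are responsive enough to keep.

No family should be discarded on these measurements. Mild heat appears to induce this reporter by making muscle overactive, and tricaine during the warm hour is enough to erase the response. An excellent family and a useless one would both look flat, while choosing by baseline brightness would say little about inducibility.

Repeat the selection with embryos free to move during heating. For each family, assign 20–30 carriers to each of four treatments: heat alone, no heat, heat with tricaine, and tricaine alone. Use one hour at 37 °C and about 640 μM anesthetic. Verify increased twitching with heat alone. After 4–5 hours, immobilize the embryos and measure their trunks in a common orientation.

Rank families by mean fluorescence with heat alone divided by that with no heat, favoring large responses and tight controls. The corresponding ratio under tricaine should lie near one. Evidence for this dependence comes from a single line, so the anesthetized pair also checks whether each new family behaves the same way.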